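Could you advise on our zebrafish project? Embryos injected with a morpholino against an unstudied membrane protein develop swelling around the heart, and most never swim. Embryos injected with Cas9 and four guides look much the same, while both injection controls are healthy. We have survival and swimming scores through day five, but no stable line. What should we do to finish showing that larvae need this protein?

Most people would add another morpholino, but a third sick clutch settles little. Unrelated toxicities cause swelling and immobility, so reagents can agree by accident. Breed two independent, sequenced germline null alleles and score trans-heterozygotes under identical conditions. If they share the defect, claim a requirement, ideally with rescue. If they are healthy, inject each reagent into nulls and wild types. Genetic compensation predicts that nulls are spared, whereas sickness without a functional target exposes that reagent's artifact. Meanwhile, describe the requirement as unconfirmed.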